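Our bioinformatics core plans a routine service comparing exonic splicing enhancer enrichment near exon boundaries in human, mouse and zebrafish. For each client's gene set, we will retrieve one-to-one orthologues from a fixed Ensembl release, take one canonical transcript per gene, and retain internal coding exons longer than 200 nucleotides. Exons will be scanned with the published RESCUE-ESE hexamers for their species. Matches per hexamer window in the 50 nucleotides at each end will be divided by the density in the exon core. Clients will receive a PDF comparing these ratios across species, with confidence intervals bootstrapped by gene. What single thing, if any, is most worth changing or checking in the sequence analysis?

We can begin with the filters. Keeping exons longer than 200 nucleotides selects an unusually long minority, but it guarantees a core of more than 100 nucleotides and applies to every species. Canonical transcripts and one-to-one orthologues also narrow the population, particularly by dropping duplicated zebrafish genes. These choices define what the report covers without invalidating it. Bootstrapping by gene handles dependence among exons, and counting per hexamer window handles unequal region lengths.

The exon ends include a few bases of splice-site consensus, but these touch only a few windows and are similar across vertebrates. Coding constraints and overall base composition affect both ends and core, so the ratio should absorb much of their influence.

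The hexamer lists need a closer look, because they set the measuring scale as well as identifying enhancers. Each was derived statistically from its own species' sequences, and they differ in membership and size. Dividing by core density would cancel that difference if every hexamer had the same positional preference, but there is no reason to expect this. Suppose one list gives densities of 0.12 at the ends and 0.08 in the core, a ratio of 1.5. Adding evenly distributed motifs that contribute 0.08 to each lowers it to 1.25 on exactly the same exons. We would then report a species difference created entirely by the list. Bootstrapping genes cannot expose this, because every resample uses the same lists, and the bias would recur for every client.

The main risk is therefore mistaking differences between motif catalogues for differences in splicing biology. Before launch, we would scan all three species with one common set, the hexamers shared by their lists, and make that the basis of the cross-species comparison. The species-specific ratios can remain as descriptions within each species, while comparative claims should refer to the shared motifs.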